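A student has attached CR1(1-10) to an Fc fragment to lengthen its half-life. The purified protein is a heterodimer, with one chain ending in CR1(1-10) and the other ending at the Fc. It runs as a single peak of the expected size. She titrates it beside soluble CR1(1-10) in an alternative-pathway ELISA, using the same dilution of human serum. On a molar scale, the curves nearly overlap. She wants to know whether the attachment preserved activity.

Question 1. When does counting CR1 units give the wrong potency expectation?

It fails when one molecule carries two units and is tested in the alternative pathway. Such antibody fusions can be about 6 to 12 times as potent as the monomer, probably because one bound unit holds its partner near a neighboring C3b. Classical-pathway potency stays near the additive value of two, so those molecules need a separate expectation for each pathway.

Question 2. Does that apply to her protein?

It does not. Only one chain carries CR1, so there is no tethered partner to engage a second C3b. The single peak of the expected size also argues against aggregates that could join several units. She can count domains as usual and expect roughly the monomer's potency.

Question 3. What should she calculate and conclude?

She should divide the monomer's IC50 by the fusion's, both in moles of intact protein per liter. Overlapping curves give a ratio near one. If independent runs agree, she can report that attachment preserved alternative-pathway activity.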